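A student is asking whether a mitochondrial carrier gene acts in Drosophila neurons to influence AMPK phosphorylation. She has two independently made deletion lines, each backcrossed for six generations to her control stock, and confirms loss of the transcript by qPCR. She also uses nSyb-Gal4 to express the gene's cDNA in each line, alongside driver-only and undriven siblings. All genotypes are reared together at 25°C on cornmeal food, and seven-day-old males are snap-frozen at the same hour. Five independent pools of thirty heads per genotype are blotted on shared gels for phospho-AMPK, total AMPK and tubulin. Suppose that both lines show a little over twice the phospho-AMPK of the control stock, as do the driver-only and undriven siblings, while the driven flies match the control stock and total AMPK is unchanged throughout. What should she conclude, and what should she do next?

A doubling of phospho-AMPK in a deletion line could come from something other than the missing gene, most obviously a linked mutation that survived six backcrosses. Two independently made lines are unlikely to share such a passenger unless they inherited it from a common parent, and even then the cDNA would not be expected to correct it. Disruption of a neighbouring gene fails the same test.

The rescue could also mislead, because the crosses bring in new chromosomes, Gal4 protein and transgene markers along with the cDNA. However, the driver-only and undriven siblings carry those elements separately, share parents with the rescued flies and still show the full increase. Restoration therefore follows expression of the cDNA. Excess carrier might conceivably lower phosphorylation by an unrelated route, but landing at the control level in both lines makes simple replacement much the likelier explanation.

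AMPK responds quickly to feeding, temperature and handling, so collection is another potential weak point. Here the flies share food, age, sex and freezing time, and five independent pools on shared gels leave little room for a stray vial or uneven transfer to produce the pattern. Unchanged total AMPK rules out a mere increase in the amount of kinase. Heads do contain glia, muscle and fat body, so the blot cannot say which cells hold the extra phosphate, but that does not weaken the evidence about where the gene can act.

She can conclude with good confidence that loss of the carrier raises AMPK phosphorylation in adult male heads, and that expressing it in neurons is sufficient to restore the normal level. No further control is needed for that claim. She should write up the result in those terms and move on to mechanism, for which the natural first question is whether the ratios of AMP and ADP to ATP rise in the mutant heads.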